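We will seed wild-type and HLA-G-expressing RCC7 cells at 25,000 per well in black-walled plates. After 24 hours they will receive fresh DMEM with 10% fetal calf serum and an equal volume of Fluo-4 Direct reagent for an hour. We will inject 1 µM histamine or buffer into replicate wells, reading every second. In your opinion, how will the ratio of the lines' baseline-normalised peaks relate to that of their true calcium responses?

The ratio of the normalised peaks should be a reasonable guide to the ratio of the true calcium responses. Similar responses should give a ratio near one, and a substantially stronger response in either line should appear in the right direction and at roughly the right size.

The serum deserves a moment's thought, because it contains agonists such as lysophosphatidic acid that mobilise calcium, as well as enzymes that can act on the dye and on histamine. However, the calcium transient caused by fresh medium subsides within minutes, and the cells have an hour to settle before injection. The reagent dilutes the serum to about 5%, and Fluo-4 Direct is formulated for loading in complete medium, with a quencher to suppress extracellular fluorescence. Any breakdown of histamine by serum amine oxidase should be negligible in the seconds between injection and peak.

To distort the comparison, serum would have to affect one line much more than the other. Both receive the same medium for the same time, and nothing here suggests such a difference. A modest loss of dye loading or sensitivity shared by both would largely cancel in the ratio, so I see no reason to switch to serum-free loading.

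The rest of the design suits the question. Dividing by baseline largely corrects for differences in cell number and dye content, buffer injections reveal any response to the addition itself, and one-second reads are fast enough to capture a histamine peak. As with any Fluo-4 measurement, the readout is a rise relative to resting signal, and very large rises are somewhat compressed as the dye approaches saturation.

Subtract background, calculate peak ΔF/F₀ for each well, and subtract the corresponding buffer response. The ratio between the lines can then be reported as their approximate relative calcium response to 1 µM histamine.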